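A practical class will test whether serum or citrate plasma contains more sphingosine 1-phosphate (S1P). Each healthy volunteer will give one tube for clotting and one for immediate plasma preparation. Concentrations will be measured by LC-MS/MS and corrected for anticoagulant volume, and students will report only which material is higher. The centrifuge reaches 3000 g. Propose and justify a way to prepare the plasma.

Model answer: Dilution by citrate could make plasma look falsely low, but the volume correction deals with that.

The natural choice is a thorough spin, and a step pushed far enough can begin to undo its own benefit. Here, spinning removes S1P-rich platelets, yet 2000 g or more for 20 minutes can raise plasma S1P slightly, possibly through release from squeezed erythrocytes. Results differ across laboratories, so anyone transferring exact reference values should check with platelet counts and paired samples.

To mislead, however, that rise must be comparable to the difference being sought. Clotting roughly doubles S1P, and the class needs only a ranking. A slight increase in plasma could narrow the gap but could not reverse it.

An ordinary thorough spin is therefore suitable. Centrifuge the citrate blood promptly at, for example, 2500 g for 20 minutes, draw off the plasma without disturbing the cells, and expect serum to be higher.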